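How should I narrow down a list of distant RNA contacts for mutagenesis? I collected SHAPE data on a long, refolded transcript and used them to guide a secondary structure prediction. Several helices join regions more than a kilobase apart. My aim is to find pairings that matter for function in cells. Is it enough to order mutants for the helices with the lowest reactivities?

Widen the list before you narrow it. Your model reflects what most molecules did after refolding, whereas a functional pairing may be transient or depend on cellular proteins.

SHAPE contributes a pairing energy of m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, this becomes a penalty above roughly 0.36. Suboptimal structures carry that same penalty, and small parameter changes barely alter it.

Run a second prediction on thermodynamics alone. Use the full sequence, unlimited pairing distance and suboptimal sampling for both runs. Then take the most probable long-range helices from each of three groups: those found in both, only with SHAPE, and only without it. Keep members of the last group even when a strand is reactive or sits in a local hairpin. Probing the same preparation again cannot exclude them.

The evidence for this strategy is thin, so check each choice by mutating either strand and then combining the changes to restore pairing. If the singles retain fractions x and y of normal activity, look for a double clearly exceeding x, y and xy.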